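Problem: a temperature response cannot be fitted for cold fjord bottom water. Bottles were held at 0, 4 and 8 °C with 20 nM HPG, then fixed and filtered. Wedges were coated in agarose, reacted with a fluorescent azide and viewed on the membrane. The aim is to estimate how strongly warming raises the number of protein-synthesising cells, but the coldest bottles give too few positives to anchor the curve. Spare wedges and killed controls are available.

Most people first double the copper or the dye. With standard azide, expect little gain. Fitting the existing counts is also unsafe, because warming can lift already active cells above the detection limit and exaggerate the response.

**Likely cause:** Weak signals are lost in background. Standard azide finds only about half as many cells as picolyl azide, and clicking through agarose makes the field roughly twice as bright.

**Remedy:** Reprocess every temperature alike.

1. Start from spare wedges that have never been embedded.
2. Apply 300 µl of fresh copper click mixture with 5–10 µM Alexa Fluor 488 picolyl azide for 30 minutes at room temperature, protected from light.
3. Rinse three times and dry. Postpone any agarose until after this step.
4. Move the cells to glass by drying each wedge face down on 3% gelatine and peeling it off. Background should drop to about a third.
5. Recount at one exposure, keeping killed-control positives below 2%, and refit.

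**Check:** Verify recovery with DAPI counts. Evidence for the size of these gains is thin, so compare both preparations on one cold sample.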